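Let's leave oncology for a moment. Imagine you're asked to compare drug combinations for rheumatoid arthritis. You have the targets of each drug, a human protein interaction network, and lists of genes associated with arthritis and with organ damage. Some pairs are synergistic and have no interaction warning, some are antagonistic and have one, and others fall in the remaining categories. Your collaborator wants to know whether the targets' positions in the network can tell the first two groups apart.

Most of you would measure shortest paths and expect the pairs with warnings to sit beside the toxicity genes. But for anticancer pairs rich in kinase inhibitors and taxanes, on STRING, the synergistic unflagged pairs are the closer ones in most cancers. They're closer to the disease genes too.

What helps there is propagation followed by enrichment. Those pairs then mostly come out higher on disease, while the antagonistic flagged pairs come out higher on general toxicity and liver injury. Heart and nerve scores stay the wrong way round.

Will that carry over to arthritis? My bet is that some of it will, so run both methods. Take STRING edges above 400. Release a random walker from the pair's combined targets, with a 0.5 chance of restarting at each step. Set the targets aside, sort everything else by probability, and lay a ruler between the ends of the curve. Keep the genes above the point farthest from the ruler. Feed that ranking into positive-tailed, preranked enrichment, with separate disease and toxicity sets of 5 to 500 genes. Compare the groups' normalized scores in both directions.

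If you want a classifier, you can pick discriminating sets and cutoffs within training folds. Disease sets say plus one on reaching the cutoff and minus one otherwise. Toxicity sets say the opposite. Average within categories, then across, and positive means effective. In cancer, that overlooks around half the flagged synergistic pairs, and sometimes every flagged pair for a tumour type.

And are we measuring harm itself? I'd guess not purely, given that the groups also differ in synergy and perhaps in class. So hold out flagged and unflagged pairs matched on both. Bring in random targets matched for number and degree, irrelevant gene sets, and toxicity sets minus the arthritis genes. Take stubborn heart or nerve signals to real toxicity data.

Tell your collaborator to start with enrichment, and to keep shortest paths if they pick out the held-out warnings reliably and at least as well.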